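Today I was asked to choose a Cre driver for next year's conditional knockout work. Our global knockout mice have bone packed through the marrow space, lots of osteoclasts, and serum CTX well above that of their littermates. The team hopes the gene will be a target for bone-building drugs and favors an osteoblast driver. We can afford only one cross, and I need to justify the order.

That choice assumes resorption works, which I don't yet know. Nearly inactive osteoclasts can coexist with CTX two or three times normal. A TRAcP 5b correction won't settle it, because the same fault could suppress TRAP release. Before ordering, I'll grow osteoclasts on bone slices from knockout and littermate spleens, since the knockout marrow is filled, and compare resorbed area per osteoclast. If cells form but the ratio's confidence interval sits below my preset margin, I'll choose an osteoclast driver. An osteoblast driver needs positive evidence of increased formation.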